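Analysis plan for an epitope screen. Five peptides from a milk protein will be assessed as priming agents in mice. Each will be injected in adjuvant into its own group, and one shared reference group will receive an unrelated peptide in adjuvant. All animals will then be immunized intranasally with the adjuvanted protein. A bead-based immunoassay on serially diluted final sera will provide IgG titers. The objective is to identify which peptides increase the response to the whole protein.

A quick comparison with the shared reference could declare five successes when no candidate does anything. At least one unrelated priming peptide reduces mouse titers to an intranasal protein roughly threefold, and a depressed reference would inflate every contrast together. That effect is established for one viral glycoprotein and regimen, so this screen will check its own control.

An adjuvant-only group will be added as the baseline, with a buffer-only group to estimate the adjuvant's effect. Both will receive every protein immunization.

Final log titers will be analyzed by ANOVA, and each peptide's difference from adjuvant alone will be reported with its confidence interval. A lower reference group will be reported as suppression. A match within a narrow interval will qualify the reference for this assay and regimen, whereas an inconclusive interval will require more animals. No fixed correction factor will be applied.

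Final anti-peptide antibodies will be reported separately, since they can rise while whole-protein titers stay unchanged. A candidate will advance only if it exceeds both the adjuvant-only and reference groups.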